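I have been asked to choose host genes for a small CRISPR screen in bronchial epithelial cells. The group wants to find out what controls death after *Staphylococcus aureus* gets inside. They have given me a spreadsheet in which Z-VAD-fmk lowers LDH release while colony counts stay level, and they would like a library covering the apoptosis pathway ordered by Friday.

I should hold the order until we know whose enzyme the drug is blocking. Besides caspases, Z-VAD-fmk inhibits the bacterium's staphopain A, which itself drives an apoptosis-like death. The level counts don't reassure me, since bacteria lacking that protease invade and initially multiply normally. I could spend the whole library on the wrong pathway.

First I'll request drug and vehicle infections with wild-type, protease-deficient and complemented bacteria. I'll subtract matched uninfected readings and calculate protection as 1 − (drug LDH / vehicle LDH). The mutant kills late, so I must keep sampling until there is lysis to prevent.

If the drug still protects against the mutant, it has another target. If it stops protecting, either it was blocking staphopain or caspases act downstream. In both cases I need a few caspase knockouts, plus imaging of whether activation precedes rupture, before narrowing the library.

The cross-inhibition evidence comes from purified enzyme, so I can't say how much of our rescue it explains. If Friday is fixed, I'll choose genes from several death pathways.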